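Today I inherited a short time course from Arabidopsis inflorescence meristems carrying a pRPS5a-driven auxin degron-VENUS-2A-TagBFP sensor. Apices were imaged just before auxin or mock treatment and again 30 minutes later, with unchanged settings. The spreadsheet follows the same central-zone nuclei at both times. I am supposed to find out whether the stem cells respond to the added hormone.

Does position matter here? This cassette gives a lower VENUS/TagBFP ratio at the meristem center even without a degron, so ranking center against periphery would require a baseline from a nondegradable line. But I am comparing each nucleus with itself, in the same place, and a fixed positional factor cancels in the fold change. I need no spatial correction.

I will divide each final ratio by its starting value, average within plants, and compare auxin with mock. A larger fall with auxin supports a response in these cells.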